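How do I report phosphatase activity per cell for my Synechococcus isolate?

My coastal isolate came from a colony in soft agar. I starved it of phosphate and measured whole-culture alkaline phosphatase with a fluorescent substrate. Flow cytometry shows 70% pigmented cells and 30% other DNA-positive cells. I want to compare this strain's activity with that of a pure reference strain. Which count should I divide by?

Neither count gives the strain's activity, because the other cells are probably heterotrophs, and many of those make phosphatase too. You need a clean clone first.

Repicking from soft agar often fails, probably because bacteria swim through it. Diluting to one cell in liquid removes partners that Synechococcus often needs. The solution is to keep live helpers beneath a filter and dry single cells onto its top, so that only chemicals pass between them.

1. Your 30% contamination is within the 50% limit, but try for under 10% through repeated exponential-phase transfers. The fraction of spots starting clean is exp(−λr), where λ is cyanobacteria per spot and r is heterotrophs per cyanobacterium.
2. Bring Henriciella or Alteromonas to mid-log phase in marine broth.
3. Dissolve low-melting-point agarose at 0.3% in boiling sterile seawater. Cool to 45°C for adding Pro99 nutrients, 6 mM sodium bicarbonate and 1 mM fresh sodium sulfite, then to 35°C for adding 100,000 helpers/mL. Let 15–20 mL plates set for at least ten minutes.
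4. Make dilutions of 500, 250 and 125 Synechococcus/mL. Only then lay down 47 mm, 0.2 µm polyethersulfone filters, giving each twelve 10 µL spots.
5. **Let every spot dry completely**, which takes 30–60 minutes in a laminar flow hood. This is what stops contaminants from swimming.
6. Seal and grow upright under your usual conditions for four to six weeks, avoiding heat underneath. Run undiluted spots and pour plates separately. If only those grow, try a different helper, though some strains never take.
7. Check that colonies per spot approach λ, here 5, 2.5 or 1.25. A match is your evidence for single founders.
8. Collect many colonies from the highest dilution, each into 200 µL of medium. Put 20 µL into 180 µL of marine broth and reject any that turn it turbid within three days. Confirm that no SYBR-positive cells lack chlorophyll, before and after scaling up.

Then starve and assay the clean clones alongside your reference, and divide by the pigmented count.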